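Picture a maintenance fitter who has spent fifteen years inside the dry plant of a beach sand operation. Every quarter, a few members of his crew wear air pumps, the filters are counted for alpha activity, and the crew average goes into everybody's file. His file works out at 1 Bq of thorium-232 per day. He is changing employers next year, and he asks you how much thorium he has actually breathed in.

You might simply add up his file. But that assumes the sampler caught the coarse dust, his jobs resembled everyone else's, and he breathed at the standard rate. Verify all three, along with the correction for alpha particles absorbed in the filter dust. Together, such errors can leave the record severalfold low.

Then measure the man himself. Years at 1 Bq/day give roughly 0.2 mBq/day in urine, well within reach of ICP-MS. Collect several 24-hour samples and subtract the dietary background found in unexposed people. Calculate his predicted excretion for fifteen years at 1 Bq/day with the current ICRP model, using Type S absorption, nose breathing and the measured particle size. Now divide. If the prediction were 0.2 and his net result 0.5, you would infer 2.5 Bq/day, averaged over his service.

That answer depends on the model, so vary particle size, mouth breathing and dissolution rate. Get a lung count if you can, since it hardly depends on dissolution. If the gap survives, investigate and revise his record. And don't apply his ratio to his workmates, whose exposures may be quite different.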